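A biotechnologist would naturally assume that E. coli K-12, which makes no O-antigen surface sugar, is a clean place to attach foreign sugars to proteins. Yet the remnants of its own pathway can leave most of the protein unmodified, possibly by competing for ingredients.

A yeast biologist might just as readily take the standard strain's free heme level as normal. In fact, a damaged regulatory gene raises it, and healthy strains look deficient by comparison. Each researcher has taken a familiar organism for a neutral one, and so misreads something that the organism itself contributes.

Now consider a choice in plant biochemistry.

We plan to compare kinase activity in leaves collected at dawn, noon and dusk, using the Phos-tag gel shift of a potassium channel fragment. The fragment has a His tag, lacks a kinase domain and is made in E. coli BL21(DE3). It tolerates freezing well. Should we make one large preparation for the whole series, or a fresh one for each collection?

The supposedly neutral organism is again a bacterium. The gel slows phosphorylated protein whenever the phosphate was attached, so any added during production would raise the readings, much as the yeast's defect raises its heme signal. If the amount varied between preparations, it could even pass for a daily rhythm. One large preparation is better, although a shared background would still exaggerate activity. Unlike the sugar chemist, we can clean the product without rebuilding the strain.

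Such a fragment can indeed be phosphorylated when purified, probably by E. coli itself, though how commonly is unknown. Test the preparation for a slow band that appears only on Phos-tag and diminishes with phosphatase. If one is present, apply untagged alkaline phosphatase at pH 8.5; six hours at 37 °C is a starting point. Repurify on nickel resin and recheck before freezing aliquots. Removal may be incomplete, so score each extract by the shift gained since time zero.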